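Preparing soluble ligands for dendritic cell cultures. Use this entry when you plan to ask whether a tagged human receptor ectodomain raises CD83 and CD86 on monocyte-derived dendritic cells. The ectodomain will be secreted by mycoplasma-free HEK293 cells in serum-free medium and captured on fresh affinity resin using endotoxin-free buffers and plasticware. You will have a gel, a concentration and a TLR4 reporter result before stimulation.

1. Confirm the expression host on the batch record, because it determines the workflow. Affinity-purified protein from ClearColi bacteria tests TLR4-negative yet strongly activates THP-1 reporters with added TLR4, MD2 and CD14. Those batches keep a polymyxin B step, which strongly reduces the activity. They also need a treated-versus-untreated comparison at equal concentrations on that line, since its parent responds only weakly. Your ectodomain comes from mammalian culture, which avoids this background.

2. Leave out polymyxin B treatment. There is no bacterial host to contribute contaminants, and needless handling can cost protein.

3. Exchange into a cell-compatible buffer, continuing with endotoxin-free supplies so that the preparation stays clean. Save some buffer as the vehicle control.

4. Review the gel, concentration and TLR4 result as usual. These support purity, accurate dosing and clean handling.

5. Prepare vehicle wells and a positive maturation control, because baseline staining and responsiveness vary between donors.

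6. If the routine checks pass, add the ectodomain in a dose series without further cleanup and read CD83 and CD86 against vehicle.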